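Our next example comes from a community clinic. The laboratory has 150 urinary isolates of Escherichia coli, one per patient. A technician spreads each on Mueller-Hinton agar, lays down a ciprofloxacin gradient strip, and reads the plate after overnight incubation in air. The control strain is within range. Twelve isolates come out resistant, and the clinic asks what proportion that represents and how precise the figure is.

Can we take a low count from strips at face value? Think about when we would hesitate. With penicillin against fastidious anaerobes, or against Capnocytophaga grown anaerobically, strips tend to put the inhibitory concentration too low. Some resistant isolates get labeled susceptible, and we would retest the susceptible group by agar dilution before declaring resistance uncommon.

Now look at what is on these plates. It is E. coli, growing rapidly in air, and the drug is ciprofloxacin. Neither the organism nor the drug fits that concern. This is a routine use of strips, and the control behaved properly.

So we do the usual calculation. Twelve divided by 150 is 8%. Each patient contributes one isolate, so a binomial interval is suitable, and the Wilson method gives 95% limits of roughly 5% and 13%. We send the clinic the count, the percentage and the interval, and we name the test and the breakpoint used. That answers their question, with no further bench work needed.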